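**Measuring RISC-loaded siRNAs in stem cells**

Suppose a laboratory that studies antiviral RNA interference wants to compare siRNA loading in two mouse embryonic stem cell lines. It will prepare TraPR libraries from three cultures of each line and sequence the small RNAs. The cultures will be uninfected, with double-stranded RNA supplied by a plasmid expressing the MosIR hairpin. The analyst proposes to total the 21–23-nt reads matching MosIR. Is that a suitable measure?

It is. A length window needs extra care when such cells are infected with LCMV. Their TraPR libraries then contain abundant 21-nt reads that begin at viral segment ends with a non-templated 5′ G. Whether Dicer makes those reads is unsettled, and they may inflate the siRNA total, so the analyst counts with and without them.

Here the substrate is an expressed hairpin. There are no viral termini to contribute such reads, and MosIR reads in TraPR libraries peak at 22 nt, as expected of Dicer products.

Map the 18–32-nt reads to a reference containing the mouse genome and the plasmid, counting each multimapper once. For each library, calculate:

siRNA abundance = (21–23-nt MosIR reads ÷ all 18–32-nt reads) × 1,000,000.

Plot the length distribution and confirm that the reads come from the hairpin stem, as in any hairpin experiment. Check that transfection efficiency is similar, since it affects how much substrate the cells receive. Then compare the two lines using the ordinary 21–23-nt count.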